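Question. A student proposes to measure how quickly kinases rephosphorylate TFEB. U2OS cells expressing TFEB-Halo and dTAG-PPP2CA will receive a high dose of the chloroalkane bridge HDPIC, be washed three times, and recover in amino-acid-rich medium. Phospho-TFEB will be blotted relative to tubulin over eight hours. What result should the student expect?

Model answer. A recovery experiment presumes that the perturbation leaves the same molecules in place, in an altered state from which they can return. If it removes them instead, the signal still drops, but any recovery reflects their replacement. Here a loss of TFEB would be mistaken for phosphatase action, and any return of the signal, which would depend on new synthesis, would be reported as a kinase rate.

An initial drop is likely, and for that wrong reason. HDPIC is known to deplete TFEB-Halo dose-dependently without detectably dephosphorylating it, so a total-TFEB blot should show a weaker band of unchanged mobility. Covalent labelling possibly destabilises the fusion, but the explanation is uncertain. The later course is hard to predict, especially as washing cannot detach a covalently bound ligand.

The student needs a tag and ligand system proven on this particular substrate. The phosphatase can stay, because it dephosphorylates TFEB-bromoTAG when recruited by non-covalent BDPIC. Treat with 100 nM for two hours, and verify that the band moves down in cells with active enzyme but stays put in matched H118Q and dTAG-only cells. Then wash out, following mobility and phospho-TFEB divided by total TFEB. The slower band should return in about one to four hours, a time that includes the compound's departure as well as rephosphorylation.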